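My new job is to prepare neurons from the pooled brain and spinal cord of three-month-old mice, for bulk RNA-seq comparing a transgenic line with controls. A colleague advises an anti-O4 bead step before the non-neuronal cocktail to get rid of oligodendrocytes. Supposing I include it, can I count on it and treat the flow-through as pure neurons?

I can count on an improvement if oligodendrocytes are abundant, but not on pure neurons. For heavily contaminated brain plus cord, the step buys about 15 percentage points of purity and leaves some contamination. It also doesn't target endothelium, which could still produce a spurious transgene effect.

Whether I need it depends on my own preparation, since labs disagree and the cocktail by itself can reach 90%. I'll run one mouse without it and compare cells before and after sorting by RT-qPCR. Olig2, Cldn5, Pecam1, Kcnj8, Aif1 and Gfap ought to plunge relative to Map2.

If they all do, I'll skip the extra beads. If Olig2 hangs on, anti-O4 goes in ahead of the cocktail for every animal. If the endothelial pair hangs on, I'll test CD31 beads on half a suspension, watching Cldn5 and recovery, because their payoff is less certain.

A few hundred thousand cells is plausible after O4 depletion, but I'll count mine and measure the RNA. With over roughly 100 ng of good RNA from every sample, I'll make standard libraries. With less, both genotypes get MACE-seq.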